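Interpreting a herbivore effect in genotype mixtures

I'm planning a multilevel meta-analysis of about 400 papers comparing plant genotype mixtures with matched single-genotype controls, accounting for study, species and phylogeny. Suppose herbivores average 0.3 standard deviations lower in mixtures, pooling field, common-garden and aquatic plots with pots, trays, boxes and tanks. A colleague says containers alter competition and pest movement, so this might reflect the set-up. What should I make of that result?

I start with what a container does besides holding plants. Its walls crowd roots, its substrate changes nutrition, and any mesh or tank wall stops herbivores leaving. But each mixture is compared with monocultures in the same set-up, so the general effects of pots, watering and handling fall on both sides. To create a difference, they must interact with mixing.

That could happen. Closely packed genotypes make it easier for herbivores to choose among plants, while confinement removes the emigration through which mixtures might shed pests. These effects could strengthen or weaken the response, so I see no consistent push towards fewer herbivores. I also ask how large the effect would need to be. If containers supplied, say, a quarter of the weight and plots showed nothing, container studies would have to average 1.2 standard deviations lower. Their more uniform conditions could inflate standardised effects somewhat, but that much seems unlikely.

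I would read the result as a real, modest average reduction in herbivores in genotype mixtures across the settings studied. I would fit setting as a moderator and report the plot-only estimate to answer my colleague, expecting the size to vary somewhat and the direction to hold.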